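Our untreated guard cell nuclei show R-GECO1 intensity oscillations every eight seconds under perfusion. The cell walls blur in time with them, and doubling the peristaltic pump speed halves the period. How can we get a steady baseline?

Pump pulsation is moving your sample in and out of focus. Calcium wouldn't blur the walls, and the period follows the rollers, so the fix is mechanical.

The simplest cure is gravity feed. Put the reservoir about 30 cm above the stage and restrict the flow to around 0.5 to 1 mL per minute. Keep all reservoirs at the same liquid level so that switching solutions doesn't shift focus. The pump can remove waste from an open chamber, running faster than the inflow through a bevelled needle at the surface. If you need pumped inflow, tee in an upright, sealed syringe holding 5 to 10 mL of air, followed by a length of narrow tubing. That absorbs the pulses, though you should remeasure solution arrival time with dye.

If movement persists, watch the meniscus. A rising and falling level means the outlet is gulping, so reposition it to sip continuously. Next, focus on a speck on the coverslip. If it stays sharp while the walls blur, the tissue is lifting and needs a thin film of silicone medical adhesive or a mesh anchor. If the speck blurs too, the coverslip is flexing or the chamber is moving, so reduce back pressure, reseat it and tape the tubing to the stage. Hardware autofocus tracks the glass and won't correct a flapping sample.

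To check the fix, record two minutes each with flow on, off and on again, at one frame per second or faster. The eight second rhythm should be gone throughout. For slight residual movement, open the pinhole if you're on a confocal, or sum a short z-stack. For brief experiments, you can also use a static bath and pipette treatments in gently.

You may still see irregular flashes with sharp walls afterwards. Those are probably real calcium transients, so record 20 to 30 minutes untreated to check for them. In Arabidopsis, even 20 µM CaCl₂ in the buffer can drive them. If they appear, open stomata in full buffer, then try a five minute baseline and treatment without added CaCl₂, checking that the cells still respond.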